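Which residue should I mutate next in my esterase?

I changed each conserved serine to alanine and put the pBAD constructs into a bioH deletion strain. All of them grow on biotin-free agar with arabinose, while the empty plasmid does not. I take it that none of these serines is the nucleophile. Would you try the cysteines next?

Best answer: Keep your serines in the running. E. coli needs so little biotin that even a nucleophile mutant may support growth when overproduced. Restreak on biotin-free glycerol minimal agar with avidin and no arabinose, plus a biotin plate to check viability. Score there if the wild type grows and the empty plasmid fails. Should the wild type need arabinose, add the least that works. A mutant that grows only on your original, induced plates fits loss of the nucleophile. Test it as purified protein, because poor stability can look identical.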